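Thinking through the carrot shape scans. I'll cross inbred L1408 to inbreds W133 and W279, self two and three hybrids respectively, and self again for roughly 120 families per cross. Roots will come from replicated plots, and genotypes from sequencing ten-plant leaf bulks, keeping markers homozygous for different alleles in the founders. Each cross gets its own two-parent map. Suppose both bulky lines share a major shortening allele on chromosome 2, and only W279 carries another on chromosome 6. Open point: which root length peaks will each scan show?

Both scans should show a chromosome 2 peak, and only L1408 × W279 should add one on chromosome 6. L1408 alleles will lengthen roots at both.

The shared chromosome 2 allele segregates in both crosses because each bulky parent differs from L1408. On chromosome 6, W133 and L1408 have equivalent alleles, leaving nothing to map.

Could pooling several hybrids per cross blur this? With inbred parents the hybrids are nearly identical, and the marker filter excludes sites seen to be heterozygous in the founders. Ten-plant bulks recover each F2 genotype well. Roughly 120 replicated families should readily reveal the major locus, with the chromosome 6 peak's height depending on its effect size.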